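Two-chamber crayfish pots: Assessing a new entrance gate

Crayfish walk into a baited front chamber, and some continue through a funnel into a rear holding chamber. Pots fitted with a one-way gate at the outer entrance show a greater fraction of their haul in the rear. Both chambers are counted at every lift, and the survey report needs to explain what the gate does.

Compare animals per pot-night first, since an emptier front chamber raises the rear fraction without any extra capture. Calculate gated-to-ungated ratios and confidence intervals for rear, front and combined counts, accounting for location and date. Suggest that gates send crayfish rearward only if rear numbers rise and the combined haul holds or grows. If only front numbers fall, report that, with deterred entry as one possible cause. Findings on such barriers vary and may not transfer to crayfish, so verify with paired pots in your own water.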